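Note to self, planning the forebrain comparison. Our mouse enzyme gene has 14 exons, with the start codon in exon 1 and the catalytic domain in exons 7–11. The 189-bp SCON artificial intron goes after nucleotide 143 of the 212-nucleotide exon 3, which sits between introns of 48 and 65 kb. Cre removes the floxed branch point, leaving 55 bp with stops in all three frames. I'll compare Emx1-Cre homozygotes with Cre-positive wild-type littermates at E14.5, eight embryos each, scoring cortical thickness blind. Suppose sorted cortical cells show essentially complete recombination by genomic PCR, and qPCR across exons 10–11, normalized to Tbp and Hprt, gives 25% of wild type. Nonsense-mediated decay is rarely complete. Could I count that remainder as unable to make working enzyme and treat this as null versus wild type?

A 25% remainder is compatible with incomplete nonsense-mediated decay, but exons 10–11 report only that the catalytic region is present in RNA, whatever happened upstream. Unrecombined cells are an unlikely source, given essentially complete recombination in the sorted population. Transcripts retaining the 55-nucleotide remnant would terminate well before the catalytic domain, and nothing stated points to efficient downstream reinitiation. Skipping exon 3 entirely removes 212 nucleotides and shifts the frame, so that should also inactivate the enzyme.

The insertion position leaves another route. SCON divides exon 3 into pieces of 143 and 69 nucleotides. Removing the branch point disables the artificial intron's acceptor, but leaves its donor in place. That donor could join the first 143 nucleotides directly to exon 4, discarding the stop cassette along with the last 69 nucleotides of exon 3, though evidence for such skipping is mixed across labs. With flanking introns of 48 and 65 kb, splice sites are likely to be recognized in pairs across the exon, and the native acceptor and SCON donor define an exon of very ordinary size.

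Losing 69 nucleotides removes 23 amino acids and preserves the reading frame. Unless the new junction happens to create a stop, this message would escape decay, register in the qPCR and encode the whole catalytic domain. Whether it is made, and whether its protein folds and works, are unknown, but it could account for much of the remainder. Genomic PCR would not reveal it, and residual activity could make normal cortical thickness misleading despite good controls and blinding.

The remainder therefore cannot yet be counted as inactive. The frame arithmetic is certain, while functional rescue is only a risk. Since the allele is still being planned, move SCON to a suitable site where the downstream piece of exon 3 is not a multiple of three. Before calling the mutants null, sequence RT-PCR products spanning exons 1–7 from sorted cortical cells to confirm that no appreciable in-frame message remains.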